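A measurement that cannot separate a structure from whatever rests on it will overstate what the structure has taken in. We offer rheometer users two biological examples.

When a reporter gene is delivered to a cultured cell sheet, stray cells lying on top can express it. A flattened image places them within the sheet, exaggerating delivery, and it takes a side view to tell them apart.

Likewise, when mammalian cells are broken open to count the bacterial viruses they have swallowed, any still stuck outside join the total. Even an acid wash can leave some attached, so uptake looks greater than it is.

Now consider a typical booking.

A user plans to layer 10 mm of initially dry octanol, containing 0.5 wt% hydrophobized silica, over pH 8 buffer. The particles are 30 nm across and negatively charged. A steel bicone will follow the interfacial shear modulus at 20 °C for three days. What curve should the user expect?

The interface corresponds to the sheet or the cell, and settled silica to the strays or clinging viruses. Oil/water interfaces are usually negative and can repel these particles. However, water dissolving into octanol probably makes them aggregate and fall. Expect haze after roughly a day and a modulus that keeps climbing, easily misread as slow adsorption.

The bicone offers neither a side view nor a wash, and presaturating the oil may only start the settling sooner. Instead, follow haze and supernatant concentration for three days in dry, partly wet and saturated oil, and dry oil over buffer, using the cell's material and depth. Compare pendant drop tension with a particle-free blank. If there is haze, unchanged tension and no plateau, report probable sedimentation with no evidence of spontaneous adsorption.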